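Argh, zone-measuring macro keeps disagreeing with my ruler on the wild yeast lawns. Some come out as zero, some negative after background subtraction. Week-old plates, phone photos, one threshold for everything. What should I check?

The single threshold is my first suspect. Wild lawns differ in colour and opacity, and phone exposure shifts between shots, so a real zone can fall on the wrong side of the cutoff and score zero. Negatives suggest that the background is being sampled badly or the contrast is reversed.

The quickest check is to overlay the macro's mask and background region on a good, a zero and a negative plate, then plot an intensity profile through each spot.

- If the profile shows a zone that the mask misses, threshold locally. Put the edge halfway between the zone's intensity and that of the nearby lawn.
- If the baseline slopes or spikes, you have uneven lighting or glare. Take the background from a ring just outside each zone and any halo, and keep any rolling ball radius well above the zone radius so it doesn't erase the zone.
- If the contrast flips between plates, the macro may be confusing clearing with blue staining or pigment. If you use methylene blue, split the channels and measure the blue border separately, using the red channel.
- If the profile is nearly flat, the lawn may have grown back over the week. Read clearing at two to three days, at the same age every time.
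- If the outline looks right but the number is wrong, check the scale on each photo and the arithmetic. Subtracting a colony diameter from a zone radius, or from an undetected zone, gives negatives.
- If a ring is whiter than the lawn, check whether it is raised on the plate itself. Around killer yeast spots, an older lawn can form a halo of elongated cells, with or without killing, which could read as negative. Score it separately and compare its cells with distant lawn under the microscope. Only attribute it to toxin if a matched toxin-free spot has none.

For the next batch, fix the phone on a stand, take the lids off, use diffuse light over a matt black background, and lock exposure and white balance with HDR off. Include a ruler at agar height.

Validate against about 20 zones measured by hand, and have failed detections return a missing value rather than zero. For the existing photos, drawing two perpendicular diameters in Fiji is a perfectly good fallback, with overgrown zones marked as unscorable.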